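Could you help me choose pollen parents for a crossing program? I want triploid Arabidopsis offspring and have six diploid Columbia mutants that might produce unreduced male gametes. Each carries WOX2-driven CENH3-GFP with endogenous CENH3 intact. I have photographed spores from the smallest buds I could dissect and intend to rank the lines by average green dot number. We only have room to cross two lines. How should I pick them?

Collect older buds before ranking anything. In your young spores, the reporter is probably still invisible, and an autofluorescent dot can make reduced and unreduced cells alike score one. That dot occurs even in wild type, from meiocytes until the mid-uninucleate stage.

1. Image bud series from a normal diploid reporter and a nontransgenic plant under matching conditions. Locate the stage with clear reporter dots and no nontransgenic dot. Do this yourself, because success has varied across labs.
2. Sample late uninucleate spores from each mutant. Look for an enlarged cell, a vacuole and one decondensed nucleus. Omit cells with doublets and older pollen.
3. Count full nuclear z-stacks, aiming for three replicates of at least 100 spores, and note bright, probably merged dots.
4. Compare distributions with the diploid control, then rank by the fraction scoring ten or just below. Merging makes some unreduced spores read nine, while an average would confuse them with other chromosome gains.

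Cross the two lines with the highest reproducible fractions, and verify offspring ploidy, since counts do not establish fertility.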